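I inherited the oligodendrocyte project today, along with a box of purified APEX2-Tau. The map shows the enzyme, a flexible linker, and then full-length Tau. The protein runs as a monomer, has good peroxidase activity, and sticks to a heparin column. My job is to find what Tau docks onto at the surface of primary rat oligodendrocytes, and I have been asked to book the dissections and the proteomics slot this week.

What do those quality checks tell me? The enzyme works and the repeats can grip heparin, but nothing here shows attachment to a cell. With roughly 27 kDa added to its N-terminus, Tau can lose detectable surface binding while keeping its repeats. That end seems to contact membranes, and the enzyme probably gets in its way. I can't count on the linker or extra protein to fix that.

So I need the enzyme on the C-terminus, and I need to see both versions side by side before booking animals. Masking hasn't been demonstrated directly, and I shouldn't presume that every linker behaves alike.

I'll give neuroblastoma cells each fusion, or APEX2 alone, at 70, 200 and 600 nM. After half an hour at 4 °C without serum, I'll rinse cold and blot what remains next to the inputs. I want fusion minus enzyme alone to grow with concentration. Should neither version manage that, I'll try plain Tau before blaming the cells.

Only a version that passes goes onto oligodendrocytes, with free APEX2 as the proteomics reference.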